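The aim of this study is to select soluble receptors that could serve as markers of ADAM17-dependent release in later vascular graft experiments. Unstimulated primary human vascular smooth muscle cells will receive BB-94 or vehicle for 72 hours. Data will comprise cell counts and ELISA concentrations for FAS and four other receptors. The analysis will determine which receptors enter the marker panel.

Soluble FAS in these cells falls after ADAM17 knockdown but responds only weakly to BB-94 or GM6001. Selection by drug sensitivity alone could therefore omit a relevant marker. The same pattern is not established for the other four receptors and will be checked.

No receptor will be excluded for weak inhibition until it has been measured in cultures carrying each of two independent ADAM17 shRNAs, with depletion confirmed by western blot. Solvent, medium changes and the 72-hour collection period will match across replicate groups.

For each treatment, fractional reduction will be calculated as 1 − (treated release per cell ÷ control release per cell). The reference will be non-targeting shRNA for knockdown and vehicle for BB-94. All values will come from medium. Negative results will be treated as unreliable wherever the treatment fails to suppress a known ADAM17 substrate in the same samples.

Knockdown may act indirectly, so markers will not be described as cleavage products on this evidence. Receptors lowered by both shRNAs will enter the candidate panel regardless of their drug response.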